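A test just strong enough for its best responders can make weaker ones look inert. In fission yeast, DNA damage causes phosphorylation of the kinase Chk1, seen as a shifted band on a blot. A mutant with little phosphorylation may show no shift, yet prove positive once the protein is concentrated and probed with a phospho-specific antibody.

In mycobacteria, a growth-inhibiting gene may seem innocuous when switched on chemically, because lingering repression keeps its product scarce. In cells without the repressor, it all but abolishes colony formation. In each case the positive control works, and the missing response emerges only with a more powerful method.

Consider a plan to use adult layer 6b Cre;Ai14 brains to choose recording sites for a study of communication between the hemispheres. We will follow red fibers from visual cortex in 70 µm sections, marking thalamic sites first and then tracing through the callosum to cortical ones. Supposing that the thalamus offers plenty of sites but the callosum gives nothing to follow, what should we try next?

The search asks one level of labeling to reveal both a massive pathway and a possibly slight one. The slight one can be present and still fall short of visibility. Thalamic fibers resemble the clear band, while the reporter resembles the partly repressed gene, probably supplying too little protein to reveal scattered axons. Abandoning the cortical recordings could mean discarding a real target.

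Ai14 can miss the callosal projection altogether, however good the thalamus looks. The next step is 200 nL of AAV2-CAG-Flex-ArchT-GFP as a starting dose, with large injections included and three to four weeks for expression. Unlike a blot, this map must also show where a signal comes from, so inject one hemisphere and confirm that labeled somata stay there. Add motor injections, which give clearer trajectories. Then search the mirror-image cortex serially even if the callosum is blank, because visual injections can label branches there without an identifiable crossing.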